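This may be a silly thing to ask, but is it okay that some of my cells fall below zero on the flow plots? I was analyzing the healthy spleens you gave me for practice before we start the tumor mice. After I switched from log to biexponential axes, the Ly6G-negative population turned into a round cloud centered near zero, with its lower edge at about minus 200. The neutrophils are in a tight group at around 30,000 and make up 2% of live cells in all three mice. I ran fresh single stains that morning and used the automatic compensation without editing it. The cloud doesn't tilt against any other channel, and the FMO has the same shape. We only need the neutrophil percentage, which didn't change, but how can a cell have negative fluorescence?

Yes, that's completely normal, and your 2% stands. No cell actually emits negative light. The cytometer subtracts background, and compensation subtracts estimated spillover from other dyes. Both involve measurement noise, so cells with essentially no Ly6G signal land a little above or below zero.

A log axis can't show zero or negative values, so those cells were previously piled against the edge. Biexponential scaling just lets you see them. A round cloud that matches the FMO is what you want, whereas overcompensation would pull it downward as another marker gets brighter.

Keep the biexponential display, use the same scaling across samples, and make sure gates for negative populations, especially your live cell gate, extend far enough below zero to include the whole cloud.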